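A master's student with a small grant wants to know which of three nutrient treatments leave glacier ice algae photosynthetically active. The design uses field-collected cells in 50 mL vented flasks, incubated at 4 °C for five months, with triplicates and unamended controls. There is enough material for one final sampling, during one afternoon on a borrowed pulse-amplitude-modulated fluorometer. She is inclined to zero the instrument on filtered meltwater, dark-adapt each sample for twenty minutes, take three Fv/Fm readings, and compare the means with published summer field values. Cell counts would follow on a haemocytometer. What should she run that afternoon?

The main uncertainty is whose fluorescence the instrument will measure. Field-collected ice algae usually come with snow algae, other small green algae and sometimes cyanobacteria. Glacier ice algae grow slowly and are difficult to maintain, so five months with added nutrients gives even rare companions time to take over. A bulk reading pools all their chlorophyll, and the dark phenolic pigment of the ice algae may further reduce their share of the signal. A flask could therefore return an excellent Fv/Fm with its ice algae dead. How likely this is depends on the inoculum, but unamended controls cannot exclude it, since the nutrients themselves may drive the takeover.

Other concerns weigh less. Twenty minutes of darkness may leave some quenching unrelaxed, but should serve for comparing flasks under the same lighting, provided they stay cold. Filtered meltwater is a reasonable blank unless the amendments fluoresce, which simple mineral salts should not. Her claim, however, concerns what cells do in the light, so she should ask which planned measurement tests that. None does, because Fv/Fm only shows that some photosystem II can respond to a flash after resting. Theory alone would not say how misleading that becomes, but limited experimental evidence from ice algae indicates that it can stay around 0.5, matching summer populations, months after electron transport has begun to fail and even once it is undetectable.

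She should replace the repeated flashes with one Fv/Fm reading and a rapid light curve per flask, keeping samples cold. Nine 20-second steps reaching roughly 3,500 µmol photons m⁻² s⁻¹ fit easily into the afternoon. Treatments count as active where transport, calculated from yield and irradiance, rises measurably with light. An actively growing alga provides an instrument check, and separate counts of other phototrophs show which results belong to a mixed community. Where only Fv/Fm persists, activity has not been shown, although the cells might still recover.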